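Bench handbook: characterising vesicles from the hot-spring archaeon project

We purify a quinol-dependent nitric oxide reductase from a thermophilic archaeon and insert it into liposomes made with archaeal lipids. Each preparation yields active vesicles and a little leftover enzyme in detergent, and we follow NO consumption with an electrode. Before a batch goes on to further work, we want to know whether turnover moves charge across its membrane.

The usual test adds valinomycin, then a protonophore, and looks for acceleration. However, valinomycin can inhibit the reductase itself, cancelling that acceleration, and it remains after the protonophore arrives.

1. Assay the detergent stock with each ionophore, their combination and solvent, using working concentrations and your donor. Calculate f = ionophore rate / solvent rate. No gradient forms here, so slowing means direct inhibition. Valinomycin may cost about a third of the activity, but evidence across enzymes is thin.
2. Give fresh vesicles only a protonophore with f near 1, starting with 10 µM CCCP. Run solvent-treated vesicles separately for the coupled rate.
3. Follow both traces to exhaustion. Divide uncoupled by coupled slope at the same low NO concentration, around 5–10 µM, because high NO can selectively suppress uncoupled turnover.
4. Repeat with another donor system, since donors can create gradients. A cytochrome c-dependent NO reductase should show no stimulation.

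A reproducible ratio near 2 supports charge movement without proving pumping. If it stays near 1, measure membrane potential directly, because a gradient-insensitive step could limit turnover.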